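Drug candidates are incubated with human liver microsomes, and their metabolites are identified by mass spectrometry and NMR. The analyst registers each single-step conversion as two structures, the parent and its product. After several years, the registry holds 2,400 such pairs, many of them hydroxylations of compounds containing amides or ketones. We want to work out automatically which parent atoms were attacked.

Hydroxylation takes its oxygen from a co-reactant that nobody registered. One product atom therefore has no source. A mapper that assigns it an existing carbonyl oxygen must invent bond changes, creating false sites.

It follows that added atoms should stay unmatched. Align each pair by maximum common substructure (MCS), then label the parent atom gaining an unmatched neighbour.

Expect roughly three times as many partly correct labels from RXNMapper as from MCS, whereas LocalMapper performs comparably to MCS. Borrowed atoms are the probable, unproven explanation, so inspect partial matches and score exact agreement separately.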